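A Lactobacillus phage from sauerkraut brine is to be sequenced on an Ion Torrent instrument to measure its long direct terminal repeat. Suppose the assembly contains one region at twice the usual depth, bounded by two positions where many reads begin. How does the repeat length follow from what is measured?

Subtracting those positions risks underestimating the repeat. Read edges and depth both describe library fragments, so their agreement cannot prove where intact DNA ends. In Ion Torrent libraries of long-repeat Bacillus phages, both can fall about 75 bp short. Other hosts are untested, so assume neither exactness nor that correction.

A polymerase copying virion DNA, however, stops at the physical end. An outward primer binds both repeat copies and only one runs off, so Sanger signal roughly halves, with an untemplated A. Prime 150–250 bp inside each candidate, call the base before each A, and measure between those bases, inclusively.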